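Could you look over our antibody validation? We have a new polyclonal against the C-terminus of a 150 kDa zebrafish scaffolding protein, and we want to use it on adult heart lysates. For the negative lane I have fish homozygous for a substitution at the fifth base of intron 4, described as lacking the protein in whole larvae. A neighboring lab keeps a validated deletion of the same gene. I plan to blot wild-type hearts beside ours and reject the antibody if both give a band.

Ask your neighbors for deletion hearts first, because your rule could make you discard a good antibody. A change at the fifth intronic base spares the two nearly invariant donor positions and every coding exon. Heart may make some correctly spliced message even though larvae looked blank, so expect a band, possibly a faint one. An in-frame skip would also keep your C-terminal epitope. At about 0.11 kDa per codon, losing 30 codons removes roughly 3 kDa, which you would hardly see at 150 kDa.

Run wild-type, intron-mutant and deletion hearts on one membrane with equal loading, and judge the antibody by the deletion lane. A band in the first two that vanishes in the deletion indicates a specific antibody and residual protein in your fish. A band in all three suggests cross-reactivity.

To estimate what remains, normalize each band to its lane's total protein and divide the mutant value by the wild-type value. Your allele may yet prove null in heart, but use it as a negative only after it matches the deletion's blank.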